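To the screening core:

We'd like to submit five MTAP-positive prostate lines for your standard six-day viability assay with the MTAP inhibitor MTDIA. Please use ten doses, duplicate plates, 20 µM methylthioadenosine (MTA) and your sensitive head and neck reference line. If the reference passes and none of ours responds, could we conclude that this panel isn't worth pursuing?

Thanks for the details. Your decision would rest on negatives collected at a standard cutoff, and anything slower than the cases behind that standard gets scored as a failure. Microbiologists meet this with sulfonamides. Resistant E. coli colonies can need about a week to show, so the customary two-day inspection misses them.

Our day-6 plate would be that inspection. A passing reference vouches for the reagents, but your lines' sensitivity could still be badly underestimated and the panel dropped needlessly.

We therefore couldn't support that conclusion. With this inhibitor, prostate lines that look insensitive on day 6 can reach nanomolar IC50s by day 12, perhaps because they initially raise MTAP. Please book at least twelve days. We'll keep 20 µM MTA, refresh medium and compounds every 48 hours, and count and replate every four days alongside MTA-only controls. Since the timing rests on few lines, we'll extend any whose IC50 hasn't settled. Drop only those that remain flat to the end.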